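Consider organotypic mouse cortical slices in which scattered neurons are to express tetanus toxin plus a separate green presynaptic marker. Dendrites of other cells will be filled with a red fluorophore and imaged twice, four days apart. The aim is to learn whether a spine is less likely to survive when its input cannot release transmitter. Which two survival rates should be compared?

Let spines survive with probability s at silenced inputs and a at active inputs. We want a − s, but the microscope sorts inputs by color. If a fraction q of unlabeled inputs is silenced, their spines survive at the rate u = qs + (1 − q)a. The obvious comparison therefore yields

u − s = (1 − q)(a − s).

The effect shrinks by the fraction misclassified, however many spines we count.

Can we assume q is zero? In dissociated rat hippocampal cultures, many terminals devoid of intact VAMP2, which the toxin cleaves, are also devoid of visible GFP, even under strict thresholds. For slices the question is open, so we should assume neither answer.

We can instead remove toxin silencing from the controls by design, using sister slices given only the marker. This rests on reasoning, with no side-by-side test behind it, and it sacrifices shared dendrites while allowing network activity to differ.

Infect and image both sets at matched ages. Follow spines clearly contacted by green terminals in each, and subtract survival in toxin slices from survival in marker-only slices.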